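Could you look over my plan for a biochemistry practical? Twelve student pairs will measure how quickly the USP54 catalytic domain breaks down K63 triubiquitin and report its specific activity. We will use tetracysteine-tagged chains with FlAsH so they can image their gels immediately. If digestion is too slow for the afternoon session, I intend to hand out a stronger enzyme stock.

Your students would underestimate the activity, since FlAsH labeling slows this domain's cleavage of those chains. My own guess is that the attached dye gets in the way.

Before strengthening the stock, rehearse with native, tag-only and FlAsH chains in matched Coomassie time courses, using 3 µM chains and 300 nM enzyme. Keep FlAsH if the rates are close. Otherwise, purified chains with TAMRA–maleimide on one C-terminal cysteine of the proximal ubiquitin are a usable substitute. Rehearse those too, and give the class whichever substrate tracks native chains.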